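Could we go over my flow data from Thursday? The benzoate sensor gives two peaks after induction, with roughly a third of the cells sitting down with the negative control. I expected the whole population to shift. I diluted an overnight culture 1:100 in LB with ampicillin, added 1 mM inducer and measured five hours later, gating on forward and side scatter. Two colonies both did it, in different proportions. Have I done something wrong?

Probably nothing serious. My best bet is that the dark cells have lost the plasmid. Beta-lactamase carried over from an overnight culture destroys ampicillin quickly, letting plasmid-free cells grow, and the different proportions from your two colonies fit that.

These are the possibilities, likeliest first:

- For plasmid loss, start from a fresh colony, wash the starter before diluting and use 100 µg/mL carbenicillin. It is only somewhat more durable, so move to a kanamycin marker or lower-copy backbone if the loss persists.
- The cells may carry a broken sensor, since mutants that stop expressing a costly reporter outgrow the rest. Retransform with verified plasmid and keep starters short and uninduced.
- The response may really be all-or-none, especially if the regulator or a benzoate transporter is under positive feedback. A higher dose or longer induction should then move more cells into the bright peak.
- Dead cells or debris may be inside your scatter gate. Check with propidium iodide if your reporter's colour allows, and run filtered buffer alone to see where the background falls.

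The quickest test is to repeat the induction and, when you run the flow sample, plate equal volumes on LB with and without ampicillin. Try 100 µL of the 100,000-fold and millionfold dilutions, or patch 50 colonies from plain LB onto ampicillin for a cleaner count. If roughly a third are sensitive, that's your dark peak.

In the same run, try 0, 0.1, 0.3, 1 and 3 mM benzoate, sampling at three and five hours. A dark fraction that shrinks with dose or time suggests switching, while one that grows suggests nonproducers taking over. If nearly everything is resistant, reinduce eight colonies separately. Mutants will stay entirely dark and are worth sequencing, whereas a switching sensor will split again.

Thursday's data are still useful. Report the percentage of cells that are on and the median of that peak, because an overall mean describes neither population.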